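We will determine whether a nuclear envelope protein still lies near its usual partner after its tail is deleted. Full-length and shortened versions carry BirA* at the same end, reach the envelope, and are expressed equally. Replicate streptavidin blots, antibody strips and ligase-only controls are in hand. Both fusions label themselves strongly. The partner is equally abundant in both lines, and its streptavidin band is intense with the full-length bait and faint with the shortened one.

Compare the partner's background-subtracted streptavidin signal between the two lines, using unsaturated exposures and normalizing to its antibody signal. A faint band can mislead when a protein accepts biotin poorly wherever the ligase sits. This partner is labeled intensely by the full-length bait, so that explanation does not apply, and a partner-ligase fusion is unnecessary. We will report a consistent decrease as evidence that the deletion reduces the partner's proximity to the tagged end of the bait, without converting it into a distance or binding affinity.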